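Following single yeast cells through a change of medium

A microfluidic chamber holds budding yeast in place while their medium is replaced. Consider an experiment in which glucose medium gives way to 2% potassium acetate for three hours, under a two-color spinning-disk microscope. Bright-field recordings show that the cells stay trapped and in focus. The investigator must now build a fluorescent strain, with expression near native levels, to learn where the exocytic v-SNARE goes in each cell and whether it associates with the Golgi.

Put GFP on Snc2, and identify the trans-Golgi network (TGN) with an integral membrane protein such as Drs2.

The choice of paralog matters most. Snc1 is the customary reporter, but its bright bud outline comes largely from overexpression. At low expression it is faint, and in acetate it becomes diffuse in nearly every cell. A movie of Snc1 alone would suggest that hardly any compartment carries the v-SNARE. Identically tagged Snc2 stays bright on a few enlarged puncta, for reasons that remain unknown.

The marker matters because starvation lowers Golgi PI4P and releases PI4P sensors and clathrin. Other peripheral proteins, including Sec7, therefore need validation in starved cells.

1. Integrate a single N-terminal GFP at the SNC2 locus under the SED5 promoter. If possible, make a matching SNC1 strain for a neighboring chamber.
2. Add three mCherry copies to the C-terminus of Drs2. Keep Snc2 green, since its mCherry fusion is dim. N-terminally tagged Tlg2 is an alternative for the early TGN.
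3. Inspect cells before switching medium. Expect four to six TGN puncta, with Snc2 mainly on internal structures and large-bud necks.
4. Image early and late in acetate. Drs2 should gather into one to three larger foci that become fewer with time.
5. Score the fraction of cells with foci in each channel, and only then measure overlap. Snc2 and Drs2 each overlap with Tlg2, but their direct overlap needs your confirmation.
6. Within each imaging window, collect whole-cell stacks about every ten seconds. Overlap changes as Tlg2 arrives and leaves ahead of Drs2.

These expectations rest on one strain background and one starvation medium, and the SED5 promoter only approximates native expression. Compare both paralogs if you change the stress or promoter. Diffuse Snc1 should not be read as inactive Snc1.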